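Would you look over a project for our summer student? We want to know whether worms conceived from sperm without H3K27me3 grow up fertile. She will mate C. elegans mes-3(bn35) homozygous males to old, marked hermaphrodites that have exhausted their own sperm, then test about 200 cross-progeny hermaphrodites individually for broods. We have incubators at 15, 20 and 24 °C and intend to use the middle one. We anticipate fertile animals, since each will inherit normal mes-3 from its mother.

Use the other two incubators and change the mothers. Inheriting normal mes-3 does not guarantee fertility: when mes-3/+; fem-2(ts) females mate with homozygous males, sterility affects some three quarters of heterozygous hermaphrodites and nine tenths of homozygous ones. Your aged mothers lack the two mutations reportedly needed for this, so their fertile offspring could easily be misread as zygotic compensation.

First, have her expand mes-3(bn35)/hT2-GFP; fem-2(b245ts) in the 15 °C incubator. She should move L4 hermaphrodites into the 24 °C incubator and choose mothers from among their feminized, GFP-positive daughters.

Next, she should pick two sets of males from the 15 °C stock, namely first-generation GFP-negative homozygotes and their heterozygous brothers, and mate each set separately. The offspring go at 15 °C.

Finally, she should single about 50 GFP-positive and 50 GFP-negative hermaphrodites per paternal group, which preserves your total of 200, and compare like genotypes. The brothers' offspring should be mostly fertile. Make this her main experiment, and include it as the positive control whenever she tries aged mothers.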